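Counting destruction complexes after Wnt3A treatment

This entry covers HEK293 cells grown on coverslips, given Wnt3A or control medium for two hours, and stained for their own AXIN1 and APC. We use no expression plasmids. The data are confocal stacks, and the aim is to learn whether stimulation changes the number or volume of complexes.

1. Co-stain E1B-55k. This resident adenoviral protein collects even endogenous AXIN1, APC, DVL2 and tankyrase, typically into one 1–4 µm perinuclear aggregate that mimics a giant complex.
2. Count these bodies in your culture. Their visibility differs between labs, and position alone cannot identify them.
3. Score objects overlapping a hole-filled 3D E1B-55k mask separately, before thresholding other foci. Otherwise, aggregates inflate volumes and obscure dim spots.
4. Confirm any Wnt3A effect after E1B-55k knockdown and in a line lacking it, because masking cannot release trapped protein.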